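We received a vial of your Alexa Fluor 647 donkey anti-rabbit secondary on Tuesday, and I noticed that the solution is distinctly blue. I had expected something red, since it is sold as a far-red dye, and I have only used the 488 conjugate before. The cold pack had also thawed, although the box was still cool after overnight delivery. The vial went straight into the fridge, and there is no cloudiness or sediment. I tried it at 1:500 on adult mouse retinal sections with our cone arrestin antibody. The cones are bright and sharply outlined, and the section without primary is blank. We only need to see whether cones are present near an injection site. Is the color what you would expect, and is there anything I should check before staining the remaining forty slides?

Yes, blue is exactly right. Alexa Fluor 647 absorbs orange and red light, so the solution looks blue, while "far-red" describes the fluorescence it emits. The thawed cold pack is no concern either, as these conjugates tolerate overnight shipping well.

Bright, sharply outlined cones and a blank section without primary are the checks that matter, so go ahead with the remaining forty slides at 1:500. Keep the vial in the fridge and protect both it and the stained slides from light. Far-red signal is barely visible through the eyepieces, so a DAPI counterstain is handy for finding the injection site before switching to the camera.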